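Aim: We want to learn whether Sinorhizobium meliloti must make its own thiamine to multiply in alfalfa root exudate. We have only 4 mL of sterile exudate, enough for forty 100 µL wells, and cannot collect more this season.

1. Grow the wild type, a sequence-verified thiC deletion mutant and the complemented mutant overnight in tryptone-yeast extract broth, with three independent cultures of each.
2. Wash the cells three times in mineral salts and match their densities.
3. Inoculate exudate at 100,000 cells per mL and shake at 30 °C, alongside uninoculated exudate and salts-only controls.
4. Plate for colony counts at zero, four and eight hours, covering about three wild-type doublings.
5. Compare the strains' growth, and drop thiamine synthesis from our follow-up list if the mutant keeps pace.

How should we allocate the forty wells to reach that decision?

Yeast extract supplies plenty of thiamine, so the mutant will enter the exudate already stocked. Three washes should remove what is outside the cells, but they will leave the thiamine pyrophosphate inside. Three doublings dilute that store only eightfold, and because the cofactor is reused, I think the mutant could well keep pace for eight hours in exudate containing no thiamine at all. Step 5 would then discard a real requirement.

I am less worried about the other ways the counts could mislead. Sequencing and complementation cover a wrong or secondary mutation, and uninoculated exudate covers contamination. The salts-only control shows division on stored carbon, but it cannot expose stored thiamine, since cells without carbon stop growing anyway. Exudate might also rescue a thiC mutant by supplying the pyrimidine precursor, so sustained growth would strictly show that ThiC is dispensable, leaving the later steps untested.

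More replicates or time points within eight hours would not separate inheritance from supply. I need more generations, and serial transfer provides them while keeping the cells sparse. Three passages of about five doublings each would dilute the original store roughly 30,000-fold, which I am fairly sure is enough.

I would therefore use twelve wells per passage, holding the three cultures each of wild type, mutant, complemented mutant and mutant with added thiamine. Three passages take thirty-six wells, leaving one for uninoculated exudate and three wells' worth for pipetting losses. Begin at the planned density and transfer about 3 µL into fresh exudate whenever the wild type has grown about thirtyfold, probably every thirteen or fourteen hours. Small samples from the same wells will give the starting and final counts.

Alongside, I would passage the mutant in defined medium with a carbon source and biotin, with and without thiamine, which costs no exudate and shows when the store runs out. If the mutant falls behind in exudate and both thiamine and complementation restore it, synthesis stays on the list. I would drop the thiC requirement only if it keeps pace well after the thiamine-free control has stalled.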